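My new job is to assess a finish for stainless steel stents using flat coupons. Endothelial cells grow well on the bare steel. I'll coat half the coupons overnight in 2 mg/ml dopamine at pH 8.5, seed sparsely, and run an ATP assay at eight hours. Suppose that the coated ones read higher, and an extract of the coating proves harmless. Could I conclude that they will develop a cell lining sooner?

I'd be using an early level to predict a later rate. A reading taken before much division has occurred mostly tells me who arrived, and a population that starts larger can still be overtaken. An extract also says nothing about effects that need the cells to touch the solid.

My eight-hour result would thus support better attachment at most. Claiming faster coverage might promote a finish that actually delays it.

There is a specific reason for caution. Where cells already grow well, a substantial film of polydopamine alone can put the signal ahead for about 12 hours and behind over 24–72 hours. The cells divide more slowly on it while each stays just as active, and free polydopamine doesn't reproduce this. No mechanism is established, and other groups' findings are mixed. For endothelium on steel I can only suspect it and check.

I'll add coupons for 24, 48 and 72 hours, each with a bare control, and measure DNA alongside ATP. If the ranking reverses while ATP per cell stays level, that means fewer cells, and EdU should show whether division has slowed. I'll claim faster lining only if later counts and images of coverage both favour the coating.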